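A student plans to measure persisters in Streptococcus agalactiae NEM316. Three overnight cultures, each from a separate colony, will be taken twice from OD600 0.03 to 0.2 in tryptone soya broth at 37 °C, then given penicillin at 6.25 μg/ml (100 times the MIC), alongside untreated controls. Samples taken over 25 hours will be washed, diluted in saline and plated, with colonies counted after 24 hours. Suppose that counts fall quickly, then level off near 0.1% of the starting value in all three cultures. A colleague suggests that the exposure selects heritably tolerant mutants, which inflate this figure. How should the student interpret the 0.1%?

Your colony counts register anything that survives penicillin and then regrows, so a persister and a heritably tolerant mutant would look alike on the plate. The question is whether mutants could be numerous enough to matter.

At OD600 0.2 you have very roughly 10^8 CFU/ml, so the plateau represents about 10^5. Tolerant cells survive penicillin without multiplying, so the exposure can raise their share of the survivors but cannot raise their number relative to the starting count. They would already have to make up nearly one cell in a thousand. Spontaneous mutants in a culture freshly grown from one colony are more plausibly around one in 100,000 or fewer. An early mutation could give a jackpot, but hardly the same one in three independent cultures. Without persisters, you would expect counts to fall much further, to floors that differ between cultures.

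Nongrowing cells carried over from the overnight culture could also contribute. Your two regrowth steps reduce these considerably, and any that remain are still phenotypic survivors, although their number depends on culture history. Penicillin decay is an unlikely explanation, since several half-lives would leave you well above the MIC.

I would read the 0.1% as the persister fraction, in colony-forming units, under these growth and treatment conditions. Mutant selection becomes a serious concern over repeated cycles of killing and regrowth, but should contribute negligibly to one exposure. To demonstrate this directly, regrow a few survivors and treat them again, expecting the same MIC, rapid kill and plateau.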